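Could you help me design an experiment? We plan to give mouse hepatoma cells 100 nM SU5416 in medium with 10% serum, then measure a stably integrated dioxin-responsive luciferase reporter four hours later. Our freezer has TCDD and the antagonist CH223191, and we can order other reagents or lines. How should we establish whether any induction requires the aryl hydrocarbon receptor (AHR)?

The convenient route would be to borrow an antagonist known to stop one ligand and apply it to another. But blockade can be specific to the pair, and a generous molar excess takes no account of either that selectivity or the agonist's potency.

CH223191 inhibits TCDD, yet SU5416 can largely escape it in short hepatoma assays, for unknown reasons. Even with 10 µM antagonist, your wells may read close to SU5416 alone, tempting you to call the response AHR-independent. SU5416 nevertheless binds AHR and needs both it and its partner ARNT. Not every lab sees this resistance, so measure it in your line.

Begin with a time course and an SU5416 dose-response curve. Titrate CH223191 against your fixed dose, with 1 nM TCDD alongside. Then repeat the SU5416 curve with and without 10 µM antagonist, including doses below the EC50. Inhibition only at low doses suggests that high doses outcompete the blocker. Little shift anywhere, while TCDD is inhibited, suggests ligand selectivity. If TCDD escapes too, troubleshoot the assay.

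Meanwhile, order AHR-deficient cells and a wild-type or receptor-restored match. If blockade is weak, base your conclusion on whether induction disappears without the receptor, and confirm it in ARNT-deficient cells.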